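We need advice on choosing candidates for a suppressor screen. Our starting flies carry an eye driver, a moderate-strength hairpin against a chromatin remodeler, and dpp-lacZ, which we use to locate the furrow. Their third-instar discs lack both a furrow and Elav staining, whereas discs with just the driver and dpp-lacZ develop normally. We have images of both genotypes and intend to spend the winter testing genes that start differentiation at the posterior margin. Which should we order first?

Your candidate list depends on this being an initiation failure, and you have seen that only in flies carrying dpp-lacZ. A reporter can leave controls normal yet stop a furrow from forming in a knockdown that would otherwise just slow it. You could spend the winter screening the wrong process, or recovering suppressors of the reporter's contribution. Settle that before ordering.

1. Generate four genotypes at one temperature, ideally as siblings: driver only, driver plus dpp-lacZ, driver plus hairpin, and driver plus both. Check where the reporter is inserted and what regulatory DNA it duplicates.

2. Ignore lacZ while scoring. Use morphology and Elav to obtain furrow frequency, eye field area, and the Elav-positive fraction of that area.

3. Compare the hairpin's effect against its matching control in each background. This is the deciding step. A difference makes the reporter chromosome a modifier, and you should rebuild the screening stock without it. Dilution of Dpp autoactivation by extra regulatory DNA is an untested explanation, and insertion or background effects are also possible.

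4. Diagnose the reporter-free discs. Posterior medial photoreceptors mean that initiation happened, while trailing edges suggest poor lateral reinitiation. Rearing at 18°C can reveal this pattern.

5. Stain those discs for phospho-Mad. A reduction favors Dpp pathway candidates. If it is unchanged, look at Wingless, vetting any new reporter in the same way.

6. See whether disc size and mitotic counts follow severity, and whether P35 rescues. This tells you whether growth and survival genes belong on the list.

7. Verify the reporter-free phenotype with a second hairpin and a rescue transgene.

Nobody knows how common such interactions are, so your stock may be fine. Keep it if severity matches with and without the reporter under conditions where the defect could still worsen. Two furrowless genotypes cannot show that, so weaken the knockdown if necessary.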